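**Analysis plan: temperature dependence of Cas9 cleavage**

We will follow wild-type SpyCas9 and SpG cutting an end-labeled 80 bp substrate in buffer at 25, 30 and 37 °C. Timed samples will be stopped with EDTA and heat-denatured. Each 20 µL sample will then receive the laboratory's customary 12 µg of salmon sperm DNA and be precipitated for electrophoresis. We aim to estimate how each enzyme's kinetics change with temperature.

**Treatment of added DNA.** Salmon DNA affects kinetics when it is present while Cas9 searches for its target. At roughly the concentration used here, it suppresses detectable SpG cleavage and can reduce wild-type yield far more than an equal mass of plasmid. In this workflow, it enters only after the enzyme has been quenched and denatured. The amount of product is already fixed, so the carrier needs no comparison with plasmid and no dose series.

**Quantification.** After background subtraction, fraction cleaved will be calculated as product signal divided by the sum of product and intact substrate. This ratio corrects for differences in overall pellet recovery and loading. The unlabeled carrier contributes no signal.

**Fitting.** Each replicate will be fitted with two exponentials, reduced to one where a second phase is poorly constrained. Amplitudes will be estimated freely and tabulated with rates by enzyme and temperature.

All samples will receive the customary 12 µg of carrier, and the estimates will be reported as cleavage kinetics in the absence of competitor.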